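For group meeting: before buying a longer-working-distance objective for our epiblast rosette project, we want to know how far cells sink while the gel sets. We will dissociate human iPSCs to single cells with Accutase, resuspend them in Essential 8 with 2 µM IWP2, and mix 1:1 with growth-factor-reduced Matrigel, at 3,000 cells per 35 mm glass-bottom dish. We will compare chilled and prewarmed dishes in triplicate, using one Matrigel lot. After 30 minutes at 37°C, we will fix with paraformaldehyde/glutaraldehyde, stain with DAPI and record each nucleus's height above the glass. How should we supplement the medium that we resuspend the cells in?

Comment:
The supplement we would all reach for is Y-27632, since dissociated human iPSCs become hypercontractile and many die without ROCK inhibition. Essential 8 and IWP2 will not prevent that. But the deaths accumulate over hours, and we are fixing at thirty minutes. Our cells may well be blebbing by then, yet they should still have nuclei that take up DAPI, and a position is all we need from them.

Could blebbing change that position? Settling depends on cell size, excess density over the medium, and how long the mixture stays fluid. Blebs mostly rearrange the volume a cell already has, and sinking should stop within minutes as the Matrigel sets. An inhibitor might help cells spread once they reach the glass, but that would lower their nuclei by a few microns, far too little to influence which objective we buy.

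We should also consider whether chilling stresses the cells enough to bias the comparison. A cold dish could delay blebbing as well as gelation, so the two groups may look slightly different at fixation. Even so, neither has time to lose many nuclei or migrate any useful distance. The colder mixture is also more viscous at first, which partly offsets its longer fluid period, but that belongs to the effect we want to measure. With one Matrigel lot and the same dilution throughout, the gel composition is matched.

Clumps would matter more, because they fall faster than single cells. However, we are starting from an Accutase suspension and putting only 3,000 cells in each dish, so they have little opportunity to meet before being trapped. That leaves no reason to add an anti-clumping agent, and anything that thickened the medium would alter the very settling we are trying to reproduce.

We will resuspend in Essential 8 with 2 µM IWP2 as written and add nothing else. We can be confident of that for this half-hour measurement, leaving survival supplements for the cultures that actually have to form rosettes.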